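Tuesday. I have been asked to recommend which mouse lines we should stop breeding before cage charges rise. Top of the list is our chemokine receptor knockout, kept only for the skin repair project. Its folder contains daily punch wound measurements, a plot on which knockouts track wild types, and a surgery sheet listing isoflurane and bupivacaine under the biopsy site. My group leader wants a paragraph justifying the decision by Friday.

These curves came from skin that had bupivacaine injected into it, so they record healing under that drug. Its effect can outlast the numbness by days. If it took away the wild types' early lead, I would get this very plot even with an important receptor. Identical dosing would not protect me, and everything could still close on schedule.

So I cannot justify dropping the line yet. Nor can I promise a phenotype, since support for masking is narrow and other labs' results are mixed. I need to check in our colony.

I'll request both genotypes, randomised to saline or bupivacaine in one run, with common pain relief agreed with our vet. For each mouse, I'll express area as a fraction of day 0, average each pair of consecutive days through day 5, and add those five averages. Then I'll subtract the genotype gap with drug from the gap with saline and calculate a confidence interval. Slowed wild types plus a shrinking gap would indicate masking.

Friday's recommendation is to keep the breeders until we have that comparison.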